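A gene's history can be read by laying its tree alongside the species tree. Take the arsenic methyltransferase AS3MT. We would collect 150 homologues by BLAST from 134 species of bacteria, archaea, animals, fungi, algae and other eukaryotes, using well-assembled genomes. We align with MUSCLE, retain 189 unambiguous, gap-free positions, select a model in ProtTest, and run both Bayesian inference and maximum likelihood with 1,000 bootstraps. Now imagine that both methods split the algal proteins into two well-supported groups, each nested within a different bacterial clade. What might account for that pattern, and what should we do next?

Simple vertical inheritance should place algal proteins with those of their eukaryotic relatives, so nesting within two bacterial clades calls for either separate acquisitions or an artefact of preparation.

The earliest handling steps deserve attention because culturing and extracting algae also collects DNA from their associated bacteria. Sequencing and assembly can then give a bacterial gene an algal label, which BLAST and both tree methods will accept. To produce two whole groups, however, related contaminants would have to enter several well-assembled genomes and survive curation. That is credible for an isolated sequence on a short contig, but unlikely for groups of distinct algal proteins, especially if they follow algal relationships internally.

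Alignment and trimming also do more than remove noise, since keeping only 189 positions discards information and enriches for constrained sites where convergence can occur. Both methods read that same alignment, so their agreement is not fully independent. This could readily blur the deepest branches, but it is less likely to embed two groups firmly among different bacteria unless their branches are conspicuously long. An ancient duplication followed by losses could also split the algae, although reproducing the nesting would require many losses across other lineages.

The likeliest explanation is at least two independent acquisitions of AS3MT from bacteria. One could have arrived with the plastid if its neighbours are cyanobacteria, while other donors would generally favour ordinary horizontal transfer. The next step is to inspect the loci for spliceosomal introns, eukaryotic flanking genes, normal read coverage and polyadenylated transcripts, confirming that they reside in algal genomes. Then sample the two bacterial clades more densely, test the tree against one that forces the algal proteins together, and reconcile it with the species tree to locate each acquisition, allowing for secondary endosymbiosis among the algae.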